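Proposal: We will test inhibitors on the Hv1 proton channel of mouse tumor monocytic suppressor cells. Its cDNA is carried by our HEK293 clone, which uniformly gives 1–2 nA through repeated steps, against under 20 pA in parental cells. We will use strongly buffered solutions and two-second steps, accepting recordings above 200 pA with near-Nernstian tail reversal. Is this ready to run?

Review: Native host currents are the obvious concern, but they amount to 2% of the signal at most.

I looked harder at the fixed entry requirements. Such rules mislead when some real cases are too faint to meet them, since that whole class then vanishes. This would be a danger in the suppressor cells themselves, which often give under 100 pA. Leak drags their apparent reversal toward zero, so they need corrected ramps, identified by pH response and a reference blocker.

Here, however, those cells supply only the gene. Every recording comes from a clone that exceeds the cutoff at least fivefold and withstands the protocol, so there is no faint class to lose. Run the steps, measure reversal from the tails, and apply both criteria as written.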